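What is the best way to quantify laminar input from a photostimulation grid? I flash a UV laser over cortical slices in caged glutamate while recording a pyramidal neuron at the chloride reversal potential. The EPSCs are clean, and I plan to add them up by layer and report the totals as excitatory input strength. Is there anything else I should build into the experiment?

Add trials in which parvalbumin (PV) interneurons are silenced. Your flash excites them too, and they spike early enough that they seem to stop nearby excitatory cells from firing. Clamping your neuron cannot restore an input that was never sent. You might miss roughly a third of the recoverable input, with different losses in different layers, so a single correction factor fails. Blocking GABA-A receptors brings epileptiform activity.

Inject Cre-dependent eNpHR3.0 into PV-Cre mice 2–4 weeks beforehand, and confirm that expression covers the grid. Shine full-field 593 nm light from 7 ms before until 60 ms after each flash, at an intensity that eliminates evoked spikes in labeled PV cells.

Map each neuron with and without that light. Sum EPSCs starting 3–25 ms after the flash, then subtract spontaneous rate × mean amplitude × 22 ms. Take the silenced totals as your better estimate, though still a lower bound.

The size of this effect is not well established, so report your own silenced-to-control ratio for every layer.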